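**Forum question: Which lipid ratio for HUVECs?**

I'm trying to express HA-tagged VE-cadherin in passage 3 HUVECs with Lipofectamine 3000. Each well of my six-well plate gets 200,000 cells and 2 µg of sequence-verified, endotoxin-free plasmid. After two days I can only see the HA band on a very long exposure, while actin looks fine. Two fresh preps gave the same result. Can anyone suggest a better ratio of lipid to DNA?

**Best answer:** Ratios only address delivery. Your cells are probably also detecting the plasmid through cGAS–STING and suppressing it through TBK1/IKKε and interferon. Block those kinases temporarily with MRT67307, and cut your DNA to 2.5 µg per million cells.

For your wells, put 500 ng DNA and 1 µL P3000 in 250 µL Opti-MEM. Combine with 3.75 µL Lipofectamine 3000 in another 250 µL and leave for 10 minutes. Add MRT67307 to the complete medium at 5 µM final, immediately followed by the complexes.

Rinse within 4 hours, because the drug won't protect against complex toxicity. **Refeed with 5 µM MRT67307 again**, or you'll lose the benefit. Change to drug-free medium after a wash at 24 hours, and harvest at 48. Don't add BX795 on top, as that lowers expression.

Aortic endothelial cells make around four to five times more protein this way. The evidence is limited, so for your HUVECs, titrate 0–5 µM at 500 and 1,000 ng, blot them side by side, and count HA-positive cells.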